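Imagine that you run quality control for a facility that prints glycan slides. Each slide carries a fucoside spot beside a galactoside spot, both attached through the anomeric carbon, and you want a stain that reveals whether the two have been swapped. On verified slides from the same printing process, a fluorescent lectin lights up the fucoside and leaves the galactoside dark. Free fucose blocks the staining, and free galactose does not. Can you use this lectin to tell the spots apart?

Most of you would simply stain a slide from each batch and see which spot lights up, and you would be right.

Recall when those two galactose negatives deserve suspicion. A lectin may have a separate pocket that surrounds the anomeric hydroxyl of a free sugar. Printed sugar cannot fit, and dissolved sugar binds without dislodging the lectin from fucose. Before calling free galactose a non-binder, you would therefore measure it in solution by calorimetry.

Now look at what our facility needs to distinguish. Both targets are tethered, and they are the very glycosides already tested. A pocket open only to free sugar cannot make either spot glow.

So block a new slide and a verified slide, apply the same lectin concentration, wash them alike, and scan at identical settings. Subtract local background and compare the patterns. A bright fucoside position beside a dark galactoside position passes this check, while the reverse indicates a swap. Record that the lectin distinguishes these two immobilised glycosides, and put it to work.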